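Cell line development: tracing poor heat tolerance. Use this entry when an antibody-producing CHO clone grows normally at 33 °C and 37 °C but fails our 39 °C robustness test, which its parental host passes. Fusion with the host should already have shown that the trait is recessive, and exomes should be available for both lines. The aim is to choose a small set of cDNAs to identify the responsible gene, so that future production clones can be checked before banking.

The customary shortlist contains destabilizing substitutions in essential genes, and so it misses clones that have lost a gene required only above normal culture temperature.

1. Retain all clone-specific homozygous or hemizygous protein-altering variants, especially remembering stops, frameshifts and canonical splice changes. A null can look healthy until heated.
2. Apply no penalty for dispensability at 37 °C, because it does not establish dispensability at 39 °C.
3. Image DNA, actin and tubulin after a day at each temperature. Rank genes by their connection to the failing process or related ones, which narrows the field without presuming a mechanism.
4. Order the best matches first. Share leftover places between conserved missense changes in essential genes and disruptive changes in any gene, since unstable proteins remain plausible.
5. Require rescue by normal cDNA but not mutant cDNA, and check for protein at 33 °C.
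6. Derive host knockouts at 33 °C and test all three temperatures, with and without re-expression. Evidence for such nulls is limited, so each case needs this direct check.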